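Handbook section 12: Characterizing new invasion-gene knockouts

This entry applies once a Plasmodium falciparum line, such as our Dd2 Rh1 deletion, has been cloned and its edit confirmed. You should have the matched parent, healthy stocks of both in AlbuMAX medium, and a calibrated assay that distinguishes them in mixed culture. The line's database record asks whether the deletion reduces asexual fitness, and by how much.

Genotype proportions reflect repeated rounds of invasion in a particular medium, so a knockout that keeps pace in AlbuMAX may collapse in serum. Evidence covers few ligands, so check each one.

1. Prepare both 0.5% AlbuMAX II and 10% human serum media, because either could hide a cost.
2. Preculture the lines separately in each for two cycles to limit switching effects.
3. Run parallel, replicated 1:1 mixtures with identical erythrocytes to isolate the supplement.
4. Sample cycles zero through seven, since losses can be rapid.
5. Record each medium's negative slope of ln(knockout/parent) per cycle, and test their difference, because one figure can mislead.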